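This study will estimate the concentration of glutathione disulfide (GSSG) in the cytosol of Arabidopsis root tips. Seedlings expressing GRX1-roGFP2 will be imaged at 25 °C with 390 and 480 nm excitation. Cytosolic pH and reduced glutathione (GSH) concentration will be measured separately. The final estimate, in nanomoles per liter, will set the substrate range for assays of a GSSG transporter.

The estimate depends exponentially on the sensor midpoint, so we will measure that for our exact construct. Purified GRX1-roGFP2 titrates about 10 mV more negative than free roGFP2. If this carries over to cells, which is not established, the customary −280 mV would roughly double the calculated GSSG.

1. We will equilibrate purified free and fused proteins side by side for 2–3 hours in degassed DTT buffers at pH 7.0 and 25 °C. Each buffer's potential in mV is −323 + 12.85 ln([oxidized DTT]/[reduced DTT]).

2. Each 390/480 ratio R will give OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], using that protein's own endpoints. The factor k is oxidized over reduced intensity at 480 nm. Fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)] will yield the midpoint E°′.

3. To look for bias, we will titrate in triplicate under strict oxygen exclusion, from reduced and oxidized starting states, reading at 3 hours and later. We will repeat with fourfold stronger buffer at the same ratios. Any dependence on these conditions will be fixed first. If stable midpoints agree, we will use the shared value. If their gap exceeds the scatter, we will use the fusion's, though this will not prove it more accurate in roots.

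4. Root endpoints will be measured separately with 10 mM DTT and 25 mM H₂O₂. We will apply the same equations and subtract 59.16 × (pH − 7) mV. Near 10% or 90% oxidation, we will add a sensor of overlapping range.

5. With molar concentrations, [GSSG] = [GSH]² × exp[(E − EG)/12.85], where EG = −240 − 59.16 × (pH − 7) mV.

We will report the midpoint and pH with every estimate. Should titration be impossible, we will use −290 mV and widen the transporter's substrate range about twofold each way.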